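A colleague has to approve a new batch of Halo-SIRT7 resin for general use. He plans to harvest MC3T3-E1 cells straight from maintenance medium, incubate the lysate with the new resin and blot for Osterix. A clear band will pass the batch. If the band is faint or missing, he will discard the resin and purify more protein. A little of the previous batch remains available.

The test prey is endogenous Osterix from untreated MC3T3-E1 cells, which even good SIRT7 resin captures poorly. As written, the plan could send a sound batch to the bin.

He should treat the living cultures with nicotinamide, which allows that capture. An adjustable opening choice, taken from primary osteoblasts, is 10 mM for 24 hours. He should then divide one treated lysate among new, previous and tag-only resins, using 500 µg of lysate per reaction and 30 µg of immobilized bait. After overnight binding at 4°C with no NAD⁺ added, and five washes, he can compare background-subtracted Osterix signals relative to input.

The previous batch shows whether the lysate is fit for the test. If it captures Osterix and the new batch does not, suspicion falls on the new resin. If neither does, the run cannot condemn the new batch. Osterix overexpressed in HEK293T cells binds strongly untreated and could also check the resin, though it would not validate his MC3T3-E1 lysate.

Approve the plan once pretreatment is written into it.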